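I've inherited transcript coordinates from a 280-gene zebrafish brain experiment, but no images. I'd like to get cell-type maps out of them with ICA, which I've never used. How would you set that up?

I'd bin the transcripts, run ICA on the bins and map each component's scores. You don't need images.

1. Remove control probes and low-quality calls (below Q20 for Xenium), and check that coordinates are in microns.
2. Count transcripts in 40 µm squares, dropping bins with fewer than about 10 counts. ICA can unmix cell types that share a bin, while sparse, cell-sized bins can give components that describe single genes.
3. Normalize to the median bin total, apply log1p and scale each gene, clipping at 10 so rare genes don't dominate.
4. Run scikit-learn's FastICA on all sections together, with bins as rows, n_components=100, whiten="unit-variance" and max_iter=1000. You can merge or discard surplus components later.
5. Take scores from fit_transform and gene weights from mixing_. Signs are arbitrary, so flip both wherever the scores' long tail is negative.
6. Plot the scores and name components from their top ten genes using ZFIN. Look for elavl3 in neurons, her4.1 in radial glia, mpz in oligodendrocytes and mpeg1.1 in microglia.
7. Repeat with several seeds, keeping patterns that recur.

Zebrafish neurons are tightly packed, so expect some components to represent regions or mixtures. That density may also allow smaller bins. Try widths from 10 to 90 µm, count the genes weighted at least 3 standard deviations from each component's mean, and stay safely above the width where single-gene components multiply.

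For one labeled map, cluster the scores with Leiden. If you need finer detail, try FICTURE, or use RCTD if you have a matching single-cell reference.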